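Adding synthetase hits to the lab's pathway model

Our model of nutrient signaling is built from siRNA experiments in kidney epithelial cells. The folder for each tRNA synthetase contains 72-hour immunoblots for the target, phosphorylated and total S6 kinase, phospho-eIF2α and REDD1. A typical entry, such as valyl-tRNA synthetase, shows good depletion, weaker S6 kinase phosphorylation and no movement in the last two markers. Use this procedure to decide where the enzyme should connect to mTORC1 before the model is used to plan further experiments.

Draw no connection until protein synthesis has been measured. Prolonged depletion can remove around two-thirds of it without disturbing either marker. Phospho-eIF2α covers only one route to inhibition, REDD1 levels depend on degradation as well as production, and equal protein loading conceals proteome-wide losses. The evidence for this failure is narrow, so determine the deficit in our own cells.

1. **Label each knockdown at 72 hours.** Give [³⁵S]methionine/cysteine for two hours in medium replete with nutrients and serum, then count acid-precipitable label. This is the essential step, because it supplies a rate. Include non-targeting siRNA and a background sample given 100 µM cycloheximide 30 minutes before labeling.

2. **Calculate relative synthesis.** Normalize to cell number or protein, then use (knockdown − background)/(non-targeting − background). This corrects for unequal material and translation-independent counts.

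3. **Label a second, equally depleted synthetase knockdown.** Depth does not predict the deficit. A comparator that spares both translation and signaling cannot show that the hit is special.

4. **Deplete Raptor and label again.** Because mTORC1 controls translation, losing this core component estimates how much of the decline could follow from weaker signaling.

5. **Mimic any deficit for all 72 hours.** Choose cycloheximide doses that bracket it, renewing drug and medium daily. A short exposure cannot model prolonged depletion. Repeat with lactimidomycin to guard against drug-specific effects.

6. **Report phosphorylated S6 kinase, total S6 kinase and their ratio.** Long inhibition can lower the total, making the phospho-band misleading alone.

7. **Annotate the model.** If the inhibitors reproduce the phenotype, mark the link as possibly mediated by reduced translation. If they do not, general inhibition is unlikely, but selective loss of a regulator and a non-translational function both remain open.

For entries without labeling data, state only that the markers were unchanged and synthesis was not measured. Never describe a severe defect as unlikely on that basis.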